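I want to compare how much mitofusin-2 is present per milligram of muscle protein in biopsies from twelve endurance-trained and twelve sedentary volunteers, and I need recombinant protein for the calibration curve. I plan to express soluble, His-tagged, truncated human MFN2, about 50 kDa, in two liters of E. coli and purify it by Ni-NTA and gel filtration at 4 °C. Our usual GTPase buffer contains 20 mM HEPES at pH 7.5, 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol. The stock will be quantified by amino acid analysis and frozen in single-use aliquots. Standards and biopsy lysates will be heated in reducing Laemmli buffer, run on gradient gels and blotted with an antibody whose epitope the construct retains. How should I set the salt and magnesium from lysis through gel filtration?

What does this protein have to do? It must stay soluble through purification, be quantified accurately and present its epitope after boiling. It never has to hydrolyze GTP or dimerize.

Could the salt or magnesium favor the wrong conformation? They might affect nucleotide binding or self-association, which would matter in an activity assay. Here, heating in reducing Laemmli buffer erases those differences, and any bound nucleotide is released.

Could I lose protein on the columns? Ni-NTA tolerates 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol, while 400 mM NaCl discourages nonspecific binding to nucleic acids, host proteins and the gel filtration resin. Lowering the salt could cost solubility for no clear gain. Losses during purification would not bias the curve anyway, since the stock is quantified afterward.

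Could something carried along distort that number? Amino acid analysis counts contaminating proteins too, but that favors keeping the high salt through both purification steps. Bound nucleotide is far less troublesome than it would be for absorbance at 280 nm, and single-use aliquots avoid losses from repeated thawing.

Would the salt disturb the gel? It might if the stock were loaded neat, but a blot needs only nanograms. Even a hundredfold dilution into sample buffer leaves 400 ÷ 100 = 4 mM NaCl and 5 ÷ 100 = 0.05 mM MgCl₂, both negligible.

Does the truncation change the choice? The epitope is retained. A 50 kDa standard may transfer differently from full-length MFN2, which could shift the absolute values, but it would affect both volunteer groups alike, and no purification buffer would alter it.

So where do I land? Keep your usual buffer, with 400 mM NaCl and 5 mM MgCl₂, from lysis through gel filtration, adding imidazole for the nickel step as normal. I expect ample soluble standard from two liters, and although the yield is less certain, I am confident that neither concentration needs changing.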